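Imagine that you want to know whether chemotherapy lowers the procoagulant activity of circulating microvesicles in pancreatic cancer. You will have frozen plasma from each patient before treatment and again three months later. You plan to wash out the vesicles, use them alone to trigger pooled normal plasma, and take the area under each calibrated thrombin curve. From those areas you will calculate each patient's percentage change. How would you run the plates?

Think about the patient whose activity falls furthest. Her second sample may look like a healthy donor's, and healthy donors' vesicles mostly give curves that don't come back to baseline within 90 minutes. You then have no area, and so no percentage change. Leave her out and you have removed exactly the response you were looking for. The peak won't rescue you, because an unfinished curve overestimates it. Nor will lag time, which repeats poorly beyond about 20 minutes.

What holds these curves back is tissue factor pathway inhibitor, TFPI, in your pooled plasma. So you block it with antibody, and you also keep corn trypsin inhibitor out. Please remember those as a pair, because either change alone leaves unfinished curves. And resist adding phospholipid. It shrinks or erases differences between groups, and your whole question is about a difference.

At the bench, collect the pool in tubes that cause little contact activation. Monovette 0.106 M citrate is a workable choice. Incubate the pool with inhibitory anti-human TFPI antibody; one against the C-terminus works at 100 µg/mL for 15 minutes at 37°C. Take 70 µL of that plasma, 10 µL washed vesicles concentrated tenfold, and 20 µL Tris-buffered saline with 0.5% albumin. Warm for 10 minutes at 37°C, add calcium and fluorogenic substrate, and record for 90 minutes. Your calibrator wells need identically treated plasma. Beside your weakest sample, run treated plasma with no vesicles, and see that the blank stays flat while the sample finishes.

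Notice that you are measuring vesicles in donor plasma with TFPI blocked, which cannot tell you how the patient's own plasma clots. Report the result as a change in vesicle activity, and use these conditions for both visits from the very first plate.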